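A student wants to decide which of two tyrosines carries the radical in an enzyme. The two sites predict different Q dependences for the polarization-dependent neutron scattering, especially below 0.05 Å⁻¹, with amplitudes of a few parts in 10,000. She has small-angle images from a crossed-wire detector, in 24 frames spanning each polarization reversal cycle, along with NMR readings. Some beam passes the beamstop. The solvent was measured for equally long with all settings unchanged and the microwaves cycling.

**Question 1. Can she remove the cycle average and choose the site that fits better?**

No. That removes static scattering but retains anything synchronized with the frames. A wire detector's pixel responses can oscillate by several parts in 10,000, with a phase that moves between rows. Even illumination largely averages this away, but leaked beam strikes only a few pixels, and their oscillation spreads along the wires. The added background grows toward low Q, exactly where her candidates differ, so the wrong tyrosine could fit best. Dividing by a leakage spot also fails, because its apparent transmission change may be mostly the detector. She can test this against the change expected from NMR.

**Question 2. What should she compare with the two predictions?**

She should use the enzyme's time-dependent scattering minus the solvent's. With both on the same scale, she forms Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ separately for each, where k labels the frame and the brackets denote the cycle average. She then computes

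C = (2/24)ΣZ cos(2πk/24) and S = (2/24)ΣZ sin(2πk/24),

adding harmonics only if the residuals call for them. At every Q she takes C(enzyme) − C(solvent) and S(enzyme) − S(solvent), combining errors in quadrature. Subtracting amplitudes alone would be wrong because the phases can differ. She fits each site's model to both differences.

**Question 3. When can she trust the assignment?**

She should first map atan2(S,C) across bright pixels, looking for the regular row steps that identify a detector effect. Radial averages from rows through the leakage and rows away from it should agree after correction. Because subtraction assumes an unchanged detector, she should also fit the enzyme's Z alone, with each site's model plus a background smooth in both Q and time. That fit must include polarization-dependent incoherent scattering, with bulk polarization constrained by NMR. The assignment is credible if both routes favour the same tyrosine by more than their disagreement.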